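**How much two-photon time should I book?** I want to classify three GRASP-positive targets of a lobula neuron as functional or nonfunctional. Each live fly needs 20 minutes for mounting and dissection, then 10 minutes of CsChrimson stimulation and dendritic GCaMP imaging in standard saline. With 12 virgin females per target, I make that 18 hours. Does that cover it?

**Best answer:** Your total assumes that one recording, with the surrounding network active, can deliver either verdict. But a neuron combines all its inputs, and enough inhibition will cancel real excitation. Any of your three targets could therefore look disconnected, and adding females would only reproduce the false negative.

Connections in live flies can stay hidden this way across several stimulation patterns, so budget for disinhibition. Each silent preparation needs 15 minutes in 150 µM picrotoxin with 50 µM CGP54626, then another dendritic recording in the drugs. That takes a fly from 30 to 55 minutes, or 33 hours if all are silent. Allow more for testing 300 µM picrotoxin in the mixture. Finally, book 10-20 retinal-free controls per target under the same drugs, since even unconnected cells become spontaneously active, and count only stimulus-locked responses that those controls lack.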